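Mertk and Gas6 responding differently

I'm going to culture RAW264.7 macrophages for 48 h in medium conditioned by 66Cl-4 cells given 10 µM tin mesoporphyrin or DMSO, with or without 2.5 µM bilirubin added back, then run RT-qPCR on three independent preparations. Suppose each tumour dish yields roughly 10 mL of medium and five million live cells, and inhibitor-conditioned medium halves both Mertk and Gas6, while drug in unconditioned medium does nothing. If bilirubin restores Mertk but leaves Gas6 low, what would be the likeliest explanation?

Before interpreting the split, I'd consider whether tin mesoporphyrin simply leaves fewer tumour cells to condition the medium. That could lower many secreted factors at once, and bilirubin wouldn't replace them. Halving a transcript this way would probably require a substantial difference in cell number per volume, though. Your dishes each give about five million live cells in 10 mL, so that difference isn't there. Drug carried over to the macrophages is also an unlikely explanation, given that it does nothing in unconditioned medium.

The other question is whether 2.5 µM bilirubin is too little, or too unstable, to rescue Gas6. The recovery of Mertk shows that an active amount reaches the cells. Gas6 could have a higher threshold, but your cells would have to release 25 nmol per dish, or roughly 5 fmol each, just to reach that concentration. That is a generous amount relative to ordinary cellular haem content, so the add-back probably matches or exceeds what the inhibitor removed.

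The likeliest explanation is therefore that the two genes respond to different consequences of inhibiting tumour haem oxygenase. Mertk is bilirubin-responsive, consistent with its fall being due to lost bilirubin, while Gas6 depends on another change in the conditioned medium. Blocking the enzyme also affects haem, iron and carbon monoxide signalling within tumour cells, which can alter the cytokines and other factors they secrete. That is more plausible than a direct effect of carbon monoxide, which would largely escape during medium handling. Although Gas6 is a ligand for MerTK, their transcription needn't move together. I'd report a selective rescue of Mertk mRNA, with Gas6 not restored at this dose, and compare with medium from Hmox1-knockdown cells if you want to tie the Gas6 effect specifically to HO-1.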